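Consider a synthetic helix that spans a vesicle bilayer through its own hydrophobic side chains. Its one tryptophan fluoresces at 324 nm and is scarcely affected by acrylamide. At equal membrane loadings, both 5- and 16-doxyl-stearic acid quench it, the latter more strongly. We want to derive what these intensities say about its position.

A hasty answer would equate the residue's depth exactly with carbon 16, although moving labels define only a region. Larger errors can arise for lipid-tethered peptides quenched solely by 16-doxyl, which probably reaches surface residues. This helix is inserted and responds to both probes, so ordinary reasoning holds.

Quenching adds a rate k[Q] to the natural decay rate 1/τ, where [Q] is probe concentration. Unquenched over quenched intensity therefore equals 1 + kτ[Q]. Because τ is shared, the steeper slope indicates more frequent encounters. The tryptophan thus lies nearer 16-doxyl, within the core.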